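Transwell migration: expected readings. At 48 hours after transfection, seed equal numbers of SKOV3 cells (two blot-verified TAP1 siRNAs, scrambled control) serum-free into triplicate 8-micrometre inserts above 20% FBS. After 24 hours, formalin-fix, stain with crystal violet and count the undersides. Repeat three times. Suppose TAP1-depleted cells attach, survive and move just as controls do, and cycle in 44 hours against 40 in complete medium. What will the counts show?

The first thing to check is whether slower division could pass for slower migration, since the underside count includes any daughters of cells that crossed. Seeding equal numbers at 48 hours removes the growth difference accumulated since transfection, leaving only the 24 hours in the insert. Even at full speed, controls would multiply about 1.52-fold and depleted cells about 1.46-fold, a shortfall of roughly 4%. The 20% FBS is a mitogen as well as an attractant, and it diffuses into the upper chamber, so some division will occur. However, replating and a serum-free start should, if anything, shrink that gap. To produce even a 25% deficit through growth alone, depleted cells would need a cycle of roughly 130 hours.

The handling could matter if it treated the groups differently. Transfection reagent stresses cells, harvesting can strip adhesion proteins, and serum proteins coat the membrane and help cells grip it. The scrambled control experiences all of these too, and you have stipulated equal attachment, survival and movement. Formalin and crystal violet fix and stain both faces of the membrane, so swab the top as usual before counting. Neither gives a reason for TAP1-depleted cells to be selectively lost or missed, particularly as you are counting cells and not measuring eluted dye.

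Expect essentially the same underside counts for both siRNAs and the scrambled control, with the knockdowns at roughly 96 to 100% of control. That difference is smaller than ordinary scatter between inserts and is unlikely to be detectable in three experiments. You do not need a division blocker, and a substantial drop, if you saw one, could not be explained by this difference in cycle time.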